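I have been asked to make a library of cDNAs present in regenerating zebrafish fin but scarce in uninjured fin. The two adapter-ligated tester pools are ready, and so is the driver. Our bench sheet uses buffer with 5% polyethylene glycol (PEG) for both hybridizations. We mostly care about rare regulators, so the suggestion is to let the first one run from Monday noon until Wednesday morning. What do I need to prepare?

I need concentrated PEG. That schedule comes to about 45 hours, which helps subtraction but leaves the remaining single strands so dilute that they barely anneal. Only duplexes with both adapters amplify exponentially, and those cannot form until I pool the tubes. If I pool at 5%, I could end up with no library at all. More driver would add no adapter-bearing strands, and I cannot rely on extra cycles.

I will set up each 5 µl reaction with 10 ng of tester and 600 ng of driver, denature under oil and hold at 68 °C. On Wednesday I will pool them without melting and mix in 2.5 µl of 55% PEG. That gives 15%, crowding the strands enough to restart annealing. After 24 more hours I can dilute, fill in and do the nested PCR.

The timing comes from limited mammalian work, so I will pilot short and long incubations with and without the addition, checking for product and then enrichment. If I cannot get the stock made, I will stop the first step at eight hours.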